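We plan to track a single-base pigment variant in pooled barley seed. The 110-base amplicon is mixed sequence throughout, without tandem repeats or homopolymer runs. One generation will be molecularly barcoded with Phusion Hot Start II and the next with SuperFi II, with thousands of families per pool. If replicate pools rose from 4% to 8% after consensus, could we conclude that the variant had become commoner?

A doubling that coincides with a change of copying enzyme does catch my eye, because errors made while barcodes are attached can survive consensus. At short tandem repeats, SuperFi II can leave about twice as many shortened copies as Phusion, despite their similar design. Why they differ is unknown.

Those products, however, require a repeat on which the strand can slip and pair again out of register, and your amplicon has none. The relevant error for you is substitution, which both proofreading enzymes keep far below your frequencies.

So yes, read it as a real increase. Count variant families as a fraction of all families, and report the difference with its uncertainty across replicate pools.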